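In wild-type yeast F1-ATPase, a rotary motor tracked with 60 nm gold beads, hand-picking clear circular orbits and timing their angles gives a maximum speed (Vmax) about 20% lower than selecting and measuring beads by power spectrum. Both approaches fit Michaelis-Menten kinetics with a similar half-saturating ATP concentration (Km), so a good fit will not warn you that your circles may understate population speed.

The gap likely arises mainly because hand-picking favors slow beads, although differences between the speed estimators could contribute. Many real rotors look like blobs. Simply admitting blobs to angle tracking fails, because noise carries tracks across the orbit's center and loses turns.

For population speeds in this system, use spectra. This admits many more beads and gives a more precise Vmax, though its absolute accuracy isn't established. Rotation must be sustained, mainly one-way and well below half the frame rate. These settings are a workable starting point:

1. Track every bead. Remove pairs, identified by brightness or orbit radius, and tracks that jump between beads.
2. Compute the two-sided power spectrum of position, z = x + iy. Call forward power F and reverse power R.
3. Score directionality, for example as sum(F − R)/sum(F + R), from a drift cutoff to half the frame rate. Set the cutoff to 10 Hz or 5% of typical speed, whichever is lower.
4. If a bead pauses, keep its longest stretch above one-third of its maximum speed.
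5. Fit a Gaussian to F − R. Its center gives revolutions per second.
6. Require scores of at least 0.15 overall and 0.2 while spinning, and a Gaussian area at least 80% of the area under F − R.
7. Estimate false positives from a no-ATP control and from reverse-direction detections. Adjust the score thresholds if needed.

To check your usual method, reuse recordings at saturating ATP. Speeds vary by about 15% between molecules, so pool enough beads to resolve a 20% gap. Measure your picked beads by both angle and spectrum, excluding traces with over 2% of points within one-third of the orbit radius from the center. If the estimators disagree, examine center crossings, pauses and frame rate. Then compare those beads' spectral speeds with those of all other rotors.

Clean circles remain right for locating pauses and substeps, demonstrating rotation, or following one molecule through a buffer change.

Whether the gap extends to automatically selected circles, yeast mutants, other species' F1 or similar motors isn't established, so run the check there before reporting population speeds. If the picked beads are slower, switch to spectral selection. If neither comparison shows a difference, keep your usual method.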